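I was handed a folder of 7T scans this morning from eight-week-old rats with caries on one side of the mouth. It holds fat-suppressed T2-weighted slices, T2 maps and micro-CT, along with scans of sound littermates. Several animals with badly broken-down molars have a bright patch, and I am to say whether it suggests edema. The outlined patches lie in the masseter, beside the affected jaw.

Could this tissue be bright anyway? That matters in the pulp horns of young rats, which are bright in nearly all sound molars, so a bright horn says nothing about early pulpitis. These patches are in muscle, however, and healthy masseter is fairly dark and even. The ordinary reading applies.

I will outline each patch across adjacent slices and compare its T2 with the matching area on the opposite side and in the littermates. If it is clearly raised, I will report it as consistent with edema and give its extent.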